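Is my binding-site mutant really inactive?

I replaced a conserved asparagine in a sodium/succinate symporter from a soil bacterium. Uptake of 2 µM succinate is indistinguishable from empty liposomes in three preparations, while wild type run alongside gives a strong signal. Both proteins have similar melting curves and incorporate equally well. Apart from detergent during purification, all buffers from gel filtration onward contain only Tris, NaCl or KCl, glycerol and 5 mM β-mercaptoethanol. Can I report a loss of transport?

The standard approach is to subtract empty liposomes and normalise to wild type, which can mislead if the buffer itself inhibits. That happens when a millimolar additive shares the substrate's binding groups: TCEP, a bulky tricarboxylate, can erase succinate uptake at 5 mM. Your reductant is β-mercaptoethanol, however, and none of your buffer ingredients carries a carboxylate. Wild type also works in the same solution. Go ahead with the normal analysis, and report no detectable transport at 2 µM succinate, giving your detection limit and the folding and incorporation controls.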